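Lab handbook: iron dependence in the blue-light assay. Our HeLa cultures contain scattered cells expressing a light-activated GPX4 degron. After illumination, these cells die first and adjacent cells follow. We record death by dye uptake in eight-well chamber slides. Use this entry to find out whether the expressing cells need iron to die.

1. Add 100 µM 2,2′-bipyridyl before illumination and leave it on, because it crosses membranes and reaches intracellular iron. Compare with 0.1% DMSO.
2. Do not substitute deferoxamine. It enters poorly, so it can stop spread while expressing cells still die, even after hours of pretreatment.
3. Count expressing cells separately, since protected neighbors can mimic partial rescue. Bipyridyl rescue of expressing cells supports iron dependence.
4. Run both chelators on your first slide. Evidence for this difference is thin and other labs' results are mixed, so it needs checking here.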